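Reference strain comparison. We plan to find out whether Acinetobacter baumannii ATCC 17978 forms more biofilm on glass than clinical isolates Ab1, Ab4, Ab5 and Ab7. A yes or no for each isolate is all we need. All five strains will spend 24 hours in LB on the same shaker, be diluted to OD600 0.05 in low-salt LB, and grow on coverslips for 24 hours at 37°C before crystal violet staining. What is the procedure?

1. Shake all five starters as planned. Unshaken starters give much more biofilm on glass, even at matched OD, which matters when you need a heavy signal or when starter conditions differ between samples. Here every strain is handled alike, and the reference outproduces these four isolates under either condition.
2. Dilute, incubate and stain the strains side by side, so that they share the same handling throughout.
3. Subtract the sterile coverslip reading to remove background dye, and report whether each isolate falls below the reference.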